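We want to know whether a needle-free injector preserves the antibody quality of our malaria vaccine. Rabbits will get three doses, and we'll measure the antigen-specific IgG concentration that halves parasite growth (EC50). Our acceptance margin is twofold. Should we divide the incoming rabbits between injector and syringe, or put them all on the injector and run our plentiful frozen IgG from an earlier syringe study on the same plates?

Best answer. Look at what your replicates have in common. Under the second design, everyone in a treatment group shares a history that the other group lacks. Shared influences move all the measurements together, so ordinary checks stay reassuring while the estimate shifts. Computational chemistry has a version of this: a method can pass its own diagnostics yet classify an excited molecule's rings differently from another method, for reasons still unclear.

Your shared influence is the cohort. Rabbits given an identical vaccine in separate studies can differ two- to threefold in potency per microgram of specific IgG. The evidence is narrow and the cause unidentified, but that is enough to fail a good injector or pass a poor one. Putting frozen IgG on the same plates doesn't remove it.

So divide the incoming rabbits at random, include negative controls, and dose and bleed everyone on the same schedule. Use enough animals that the confidence half-width of the log EC50 ratio is well below log 2, and accept the injector only if the concurrent groups' interval fits inside your margin. Run the frozen samples unpooled, as a bridge. If they depart from their original values, suspect drift or storage damage. If they match those values but not the new syringe group, suspect cohort or vaccine lot.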